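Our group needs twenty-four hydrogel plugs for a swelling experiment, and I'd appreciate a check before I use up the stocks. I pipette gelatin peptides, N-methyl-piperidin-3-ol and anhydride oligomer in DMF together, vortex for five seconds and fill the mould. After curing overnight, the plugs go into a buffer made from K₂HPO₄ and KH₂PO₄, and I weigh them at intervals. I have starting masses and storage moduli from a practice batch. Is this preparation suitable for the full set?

Yes, keep your routine. The case that needs more care is when concentrated K₂HPO₄ serves as the reaction base. It produces a precipitate in the peptide solution, which must be mixed until clear before oligomer is added, or the gel sets unevenly. Your base is organic, and your plugs meet phosphate only after they have cured, so it cannot disturb the mixing.

Combine the three stocks, vortex and cast promptly as planned. Give all twenty-four plugs the same curing time and buffer, and blot them consistently before each weighing.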